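A rising signal from the biosensor Nb37 is easily read as pure activity of Gs, the signalling protein it is known for reporting. Yet it also responds when the related Gq/11 proteins are activated. For a receptor that engages both families, Gs gets too much credit until an inhibitor of Gq/11 reveals the difference.

A tool's reputation for specificity covers only the alternatives against which it was tested. Anything else it picks up is silently added to its supposed target.

**Exercise**

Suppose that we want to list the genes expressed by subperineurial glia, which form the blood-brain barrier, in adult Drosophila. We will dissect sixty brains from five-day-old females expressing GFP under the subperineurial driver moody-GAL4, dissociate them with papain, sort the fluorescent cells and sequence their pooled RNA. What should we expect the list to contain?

**Solution**

Fluorescence alone admits a cell to this sample. The driver corresponds to Nb37, barrier glia to Gs, and any other labelled cells to Gq/11. Expect barrier transcripts, possibly mixed with others that would be wrongly assigned to the barrier. An astrocyte's neurotransmitter transporter could pass for a discovery.

There are grounds for suspicion. In the larval brain 24 hours after hatching, moody-GAL4 labels most subperineurial glia and almost half of the neuropil glia, a class comprising astrocytes and ensheathing glia. Adults may differ, so they need their own count.

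Before sorting, cross the driver to UAS-histone-RFP and stain five-day-old female brains for the glial marker Repo. Classify every glial nucleus by position and morphology, ignoring RFP. Then divide labelled subperineurial nuclei by all labelled nuclei. If another population contributes substantially, exclude it with a verified GAL80 line, which blocks GAL4 in those cells, or name both populations as the source of the RNA.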